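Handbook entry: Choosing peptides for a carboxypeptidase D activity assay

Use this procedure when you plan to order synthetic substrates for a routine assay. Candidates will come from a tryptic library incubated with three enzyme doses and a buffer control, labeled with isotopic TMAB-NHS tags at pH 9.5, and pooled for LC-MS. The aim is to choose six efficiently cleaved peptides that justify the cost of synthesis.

1. Swap tag assignments between replicates, because true cleavage stays with the enzyme while reagent effects stay with the tag.

2. Identify the peptides, then strike out and count all that contain Cys, Tyr or His, even when detected unmodified. In bench experience, their channels vary independently of dose, so simply ordering the biggest apparent losses could buy you peptides the enzyme never cuts. This is the key step. It is a practical safeguard, although it has not been shown to beat an unfiltered ranking.

3. Score the remainder as 1 − (enzyme intensity / control intensity). Shortlist those reaching 60% at the top dose, the working cutoff for a good substrate.

4. Confirm that each loss is greatest at that dose. Accept peptides that fall only there, since many real substrates do.

5. Record preferences for Cys, Tyr and His as untested, so nobody mistakes their absence from the shortlist for poor cleavage.

6. Order the six strongest shortlisted peptides whose losses follow the enzyme across the tag swap.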